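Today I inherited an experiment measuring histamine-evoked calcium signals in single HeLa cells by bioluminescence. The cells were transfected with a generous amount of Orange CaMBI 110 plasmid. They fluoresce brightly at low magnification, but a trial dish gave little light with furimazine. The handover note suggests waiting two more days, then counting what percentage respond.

That count could mistake sensor failure for insensitivity to histamine. Overexpressed Orange CaMBI 110 forms puncta, leaving cells fluorescent but barely luminescent and unresponsive, so waiting could cost me more cells. I will inspect them at high magnification today. Faint, diffuse cells may get another day. If I see puncta, I will transfect afresh and image earlier or use less DNA. I will exclude punctate cells before viewing responses and report their share. I have no established window for HeLa cells, so daily puncta counts will set mine.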